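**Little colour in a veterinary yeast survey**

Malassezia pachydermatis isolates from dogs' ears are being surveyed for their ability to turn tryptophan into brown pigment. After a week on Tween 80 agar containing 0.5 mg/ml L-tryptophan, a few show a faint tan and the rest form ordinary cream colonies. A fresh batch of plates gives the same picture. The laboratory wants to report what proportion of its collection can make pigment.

**Possible cause.** The base may be concealing producers. In the related M. furfur, capable strains can look weak on this agar at this dose. Their colour depends on strain, a separate carbon source and inorganic sulfur, besides nitrogen. Repeating the same recipe cannot reveal this. Whether M. pachydermatis behaves likewise is uncertain, so test it directly.

**Action.**

1. Combine, per litre, 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Leave out peptone and ammonium.
2. Plate the isolates with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C. Include uninoculated plates and a known pigmenting M. furfur.
3. On days 4 and 8, compare colonies and surrounding agar with the tryptophan-free controls.
4. Move pale isolates to peptone-free mDixon with the same doses, and allow about ten days.

**Reporting.** Count tryptophan-dependent browning on either base as positive. Describe well-grown isolates that remain cream on both as unpigmented under those conditions. Poor growth leaves the result undecided.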